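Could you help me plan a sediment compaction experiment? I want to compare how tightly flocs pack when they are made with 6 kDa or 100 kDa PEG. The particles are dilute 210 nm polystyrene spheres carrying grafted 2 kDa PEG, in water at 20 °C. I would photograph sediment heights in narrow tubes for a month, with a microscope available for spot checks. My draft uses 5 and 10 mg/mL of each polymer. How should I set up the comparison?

Find the flocculation onset of each polymer first, taking the 6 kDa PEG from 15 to 150 mg/mL, and choose the compaction doses from those onsets. A few mg/mL of 100 kDa PEG clusters these particles, but 2–8 kDa chains appear to need much more by mass, perhaps 40–50 times as much. Your draft could leave you with no short-chain flocs to measure.

1. Make a 300 mg/mL stock of 6 kDa PEG, and prepare working solutions at 30, 80, 160 and 300 mg/mL.

2. Mix each 1:1 with particles at twice their working concentration, giving 15, 40, 80 and 150 mg/mL. Use the particle concentration you intend for the compaction tubes, because onset depends on it.

3. Add a tube without free polymer, and positive controls with 100 kDa PEG at 1, 3 and 6 mg/mL.

4. Keep everything at 20 °C. The long-chain flocs come apart at 40–50 °C and return at 70–80 °C, so temperature needs controlling.

5. Examine every tube under the microscope as well as looking for sediment, since clusters can appear at a lower dose than a visible deposit does. Short-chain samples may settle quickly, but give the set up to two weeks for the long-chain samples to equilibrate.

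6. Dilute a portion of any flocs below onset to check that they redisperse.

7. If 15 mg/mL already clusters and the polymer-free tube stays dispersed, you need no large multiplier and can refine downward. If only the long chains flocculate, the first thing to try is more 6 kDa PEG, up to about 300 mg/mL from a stronger stock. Otherwise, add doses just below the lowest one that clusters.

Then start the month of photographs with each polymer at doses above its own onset that give a measurable sediment, and report packing against dose divided by onset.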